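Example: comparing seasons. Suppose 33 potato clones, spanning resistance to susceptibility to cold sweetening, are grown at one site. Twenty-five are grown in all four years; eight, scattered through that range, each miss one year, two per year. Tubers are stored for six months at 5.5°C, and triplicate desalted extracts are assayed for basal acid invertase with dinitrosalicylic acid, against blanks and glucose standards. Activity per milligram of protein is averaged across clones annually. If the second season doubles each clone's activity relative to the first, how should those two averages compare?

Doubling every value in a fixed set doubles its mean. The complication here is that the two annual sets differ slightly: each contains 31 clones, of which 29 are shared, so the second season effectively swaps two clones for two others.

That swap could distort the comparison if the pairs had very different activities. However, each clone carries only one thirty-first of the weight. To move the ratio by 10%, from 2 to 1.8 or 2.2, the pairs' summed activities, on the first season's scale, would have to differ by about three times the panel mean. That requires an unusually lopsided exchange, whereas the missing clones are scattered through the range. As a rough illustration, a difference of half the panel mean per swapped clone moves the ratio by only about 3%.

The second season's average should therefore be about twice the first, with a small departure, probably a few percent, from the change in membership. Restricting both averages to the 29 shared clones would give exactly twofold, apart from measurement error.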